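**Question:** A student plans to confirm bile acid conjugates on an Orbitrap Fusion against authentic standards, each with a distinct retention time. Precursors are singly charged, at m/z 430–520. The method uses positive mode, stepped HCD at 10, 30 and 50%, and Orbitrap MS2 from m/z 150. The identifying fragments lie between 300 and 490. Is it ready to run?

**Model answer:** Isomeric bile acids can fragment alike, but retention distinguishes these ones.

Identification relies on heavy ions, and a window stretched too widely can lose sensitivity at its far end. On a Fusion, fragments above about five times the first mass can be weakened, probably in transmission. Hence general metabolomics methods start near 85, collecting smaller fragments separately, instead of at the Q Exactive's 50, which can degrade spectra above 250. Experience varies, so anyone using such low starts should check with standards.

That loss requires ions beyond the fivefold span. Five times 150 is 750, and no fragment of these singly charged precursors can exceed 520. The method can run as written.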